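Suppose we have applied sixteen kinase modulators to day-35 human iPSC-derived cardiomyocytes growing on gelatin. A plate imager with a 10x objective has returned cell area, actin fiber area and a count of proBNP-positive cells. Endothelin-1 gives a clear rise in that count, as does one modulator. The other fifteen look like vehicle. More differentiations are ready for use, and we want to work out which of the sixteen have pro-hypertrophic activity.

Begin with what produces each number. Hypertrophic signaling raises NPPA and NPPB transcripts. A cell counts as proBNP-positive only if it then makes and retains enough peptide to cross a brightness cutoff. Even a roughly twentyfold NPPB rise can leave most cells below that cutoff, so a two- to fivefold rise may go unseen.

Area requires something further: the cell or its fibers must cover more of the image. These flat, immature cells may not do so. Under endothelin-1, cell area can stay constant while detected fiber area falls by about a fifth and staining brightens by about a third.

It follows that the fifteen negatives are unresolved, and that we must measure transcripts for all sixteen compounds. Treat for 24 hours without serum at nontoxic doses, checking RNA yield first if using 96-well plates. Include vehicle and 100 nM endothelin-1. Because a strong stimulus cannot demonstrate sensitivity to moderate ones, add 10 nM bryostatin-1. Run qPCR for both genes, since weak agonists may move only one.

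Each PCR cycle approximately doubles the product, so starting abundance is proportional to 2^−Cq. Dividing by reference abundance corrects for input, which on the cycle scale is subtraction:

ΔCq = Cq target − (Cq ACTB + Cq 18S)/2.

Dividing treated by vehicle abundance then gives:

Fold change = 2^−(ΔCq treated − ΔCq vehicle).

Wells from one differentiation share a history, so average them and calculate confidence limits across four or five differentiations. Set a threshold from vehicle scatter, with 1.5-fold as an unvalidated first guess. Inactivity means excluding an effect that large, so both upper limits must fall beneath it while both controls respond. Retest uncertain cases.

This establishes signaling without proving growth. The imaging limitations rest on narrow evidence, so test your own line by imaging both controls.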